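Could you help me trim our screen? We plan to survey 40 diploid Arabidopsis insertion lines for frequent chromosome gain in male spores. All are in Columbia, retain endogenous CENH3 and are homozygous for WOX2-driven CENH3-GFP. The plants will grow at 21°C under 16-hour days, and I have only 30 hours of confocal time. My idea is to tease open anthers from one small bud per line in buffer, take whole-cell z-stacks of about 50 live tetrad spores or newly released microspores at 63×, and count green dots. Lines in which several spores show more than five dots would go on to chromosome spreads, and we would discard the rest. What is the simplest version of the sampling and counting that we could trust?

I have 30 hours for 40 lines, so 1,800 minutes divided by 40 gives 45 minutes each, before setup. That seems workable if each stack captures several spores.

Is five the right baseline? A haploid spore has five centromeres, and sisters normally stay together after replication. Endogenous CENH3 should support normal segregation despite the tag, and homozygosity means every spore inherits the reporter. Heat stress is no concern at 21°C.

But inheriting the reporter doesn't guarantee seeing it. WOX2 is not a constitutive promoter, and I can't assume it labels centromeres in tetrads or just-released spores. If signal builds up only later, I would count too few dots and discard real positives. Native CENH3 wouldn't help, because it is invisible. Much older pollen brings its own problems, with multiple nuclei and declining vegetative centromere labelling, so free, uninucleate microspores look the safest target.

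Would 50 spores suffice? If 10% carry a gain, I expect 50 × 0.1 = 5, and the chance of seeing none is 0.9 to the power of 50, about 0.5%. Overlapping dots will hide some gains, so demanding several is risky. A stray false positive costs only a spread, which argues for a threshold of two.

I would therefore use one slightly older bud per line, count dots through the stacks in 50 well-labelled uninucleate microspores, and advance lines with at least two showing six or more. I expect this to catch most lines with frequent gain, though I am only moderately sure of the best stage.

I would take two precautions. First, spend about two hours on a bud series from the reporter parent to find the earliest stage that reliably shows five dots. Second, treat dim or mostly collapsed samples as unscored and resample them rather than discarding the line.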